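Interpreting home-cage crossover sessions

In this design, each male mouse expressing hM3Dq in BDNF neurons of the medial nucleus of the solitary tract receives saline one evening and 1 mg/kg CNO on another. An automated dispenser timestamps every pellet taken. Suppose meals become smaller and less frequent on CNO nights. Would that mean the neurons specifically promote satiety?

That result would not establish specific satiety. At this dose, such mice also undergo falls in energy expenditure and body temperature, which may contribute to reduced eating. Dispensers detect neither, and using each mouse as its own control removes neither.

1. Add temperature recording and calorimetry at the home-cage room temperature, so that suppression becomes visible. Concentrate on the first few hours.
2. Test saline and 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally in each new preparation, because a suitable dose may shift with expression or housing.
3. Treat receptor-negative littermates alike. Matching suppression points to CNO, while suppression exclusive to hM3Dq animals points to the neurons.
4. Identify an effective dose that leaves both measures normal. For males at 22 °C, expect 0.03 mg/kg to reduce intake without detectable suppression.
5. Repeat the crossover at that dose, since meal changes that persist do not require suppression. If they vanish, report the high-dose meal changes with the suppression. If they persist, use those sessions for the feeding claim.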